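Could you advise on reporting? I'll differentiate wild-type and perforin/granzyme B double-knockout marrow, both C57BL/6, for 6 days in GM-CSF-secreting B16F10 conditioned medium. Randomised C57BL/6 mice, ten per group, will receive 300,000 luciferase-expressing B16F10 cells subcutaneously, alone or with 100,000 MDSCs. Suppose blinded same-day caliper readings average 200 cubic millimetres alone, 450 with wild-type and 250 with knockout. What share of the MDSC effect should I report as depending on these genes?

Let's put the two increments side by side. Wild-type MDSCs add 250 cubic millimetres over tumour cells alone, and knockout MDSCs add 50. We therefore lose 200 of 250, or 80%.

Could the added cells themselves distort the volume? At roughly a picolitre each, 100,000 cells occupy 0.1 cubic millimetres, thousands of times less than the effect. They probably persist for only days, but an early advantage is enough, since 450 versus 200 is just over one doubling. Tumours of this size are also well below where B16F10 growth usually levels off, so a ceiling is unlikely to be compressing our comparison. Compounding growth does make the share slightly dependent on scale, and log volumes would give us about 72%.

Next we ask whether knockout marrow simply makes different MDSCs. If the response were roughly proportional to dose, explaining the whole gap would require losing about four-fifths of the functional cells, or of their other tumour-promoting activity. We have the same strain, medium, culture time and injected number, and neither gene is a known requirement for GM-CSF-driven myeloid differentiation. A modest shift is possible, but one that large is unlikely. Comparing viability, Ly6C/Ly6G subsets, arginase and iNOS would help with mechanism, although downstream changes caused by the deletion would still count as depending on these genes.

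We should report that about 80% of the MDSC-induced increase in tumour volume on that day depended on perforin and/or granzyme B in the transferred cells. We give the three means and a confidence interval from the individual mice, which will probably span tens of percentage points, so the remaining 50 cubic millimetres may not differ from zero. The figure applies to the two genes jointly and does not divide the effect between them or establish direct killing.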